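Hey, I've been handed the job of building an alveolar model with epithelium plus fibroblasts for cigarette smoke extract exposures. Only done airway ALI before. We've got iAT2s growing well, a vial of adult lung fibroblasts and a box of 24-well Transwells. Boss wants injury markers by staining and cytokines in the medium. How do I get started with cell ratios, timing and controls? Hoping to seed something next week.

I'd put iAT2s on top of the Transwell and fibroblasts on the well bottom, combining them just before exposure. That allows crosstalk while limiting the loss of AT2 identity that fibroblasts can cause. Thaw the fibroblasts now, and check that your inserts have 0.4 µm pores.

- On day 0, seed about 170,000 to 200,000 single iAT2s per 6.5 mm insert coated with dilute Matrigel, in CK+DCI with 10 µM Y-27632.
- Airlift around day 2 or 3 once confluent, drop the Y-27632 and feed every other day. Persistent leaking usually means sparse seeding.
- Around day 7, plate 20,000 to 40,000 fibroblasts per well separately, then combine on day 9 in CK+DCI.
- Around day 11, pilot 0, 1, 2.5, 5 and 10% extract in 50 µL apically for 24 hours. Make it fresh and standardize by absorbance at 320 nm.
- Run epithelium alone, fibroblasts alone and co-culture in triplicate, each with air-bubbled vehicle, plus IL-1β as a cytokine positive control.

Dexamethasone and the cAMP additives dampen cytokines, so remove them from all arms 24 to 48 hours before exposure, checking that proSP-C holds. Measure basal IL-6 and IL-8, and stain for proSP-C, KRT8, KRT17, γH2AX, cleaved caspase-3 and ZO-1. In Matrigel co-culture, fibroblasts alone can lower proSP-C and raise KRT8 and KRT17 within a week, mimicking injury. Yours may differ across a membrane, so compare vehicle wells with and without fibroblasts before attributing those changes to smoke. Choose a dose leaving at least 80% viability. If you later want closer interaction, seed fibroblasts on the membrane underside.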